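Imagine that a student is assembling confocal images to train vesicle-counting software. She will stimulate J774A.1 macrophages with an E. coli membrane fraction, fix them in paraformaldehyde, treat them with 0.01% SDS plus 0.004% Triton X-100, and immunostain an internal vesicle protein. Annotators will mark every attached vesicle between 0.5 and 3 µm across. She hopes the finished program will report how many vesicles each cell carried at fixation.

**Question 1. Why would even flawless annotation fail to give her the training set she needs?**

Her detergent mixture detaches large vesicles from these cells despite fixation, leaving pits in the surface. The annotators would be marking cells already stripped of the objects of interest. The program could agree closely with their marks and still badly underestimate what the cells carried, since both would be working from the same depleted images.

**Question 2. How should she prepare the coverslips?**

The essential change is to make the detergents about seven times weaker, at 0.0015% SDS and 0.0006% Triton. At that strength the vesicles stain and many remain attached. She can make the solution by pipetting 150 µL of 0.1% SDS and 60 µL of 0.1% Triton into 9.79 mL of PBS.

She should fix with 4% paraformaldehyde in PBS at 37 °C for 45 minutes and rinse gently. The dilute mixture then goes on for 8 minutes at room temperature, followed by a single cautious PBS wash. Next come a 5% bovine serum block, a wash, and an hour each in primary and secondary antibody in PBS. The block, antibodies and accompanying washes must all be detergent-free. Finally, she mounts with DAPI and takes the confocal images. At no stage should she shake the coverslips or dispense liquid straight onto them.

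**Question 3. With the improved preparation, what will the program's number mean?**

It will estimate the vesicles that survived staining. Mild processing still removes many, and the proportion is not known, so there is no standard correction factor to build into the software. She should prepare training images and later experimental samples in the same way, name the output "retained vesicles per cell," and tell users to read it as a minimum for the number present at fixation.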